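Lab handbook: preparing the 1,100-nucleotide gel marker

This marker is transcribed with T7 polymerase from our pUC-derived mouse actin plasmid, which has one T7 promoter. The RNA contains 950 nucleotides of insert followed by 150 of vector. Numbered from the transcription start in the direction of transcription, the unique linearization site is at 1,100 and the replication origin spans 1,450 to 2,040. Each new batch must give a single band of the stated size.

1. Keep the existing design. A pUC origin can terminate T7 transcription when the polymerase runs into it, but this template ends 350 bp earlier.
2. Digest completely and check on agarose, because uncut circles give overlong RNA.
3. Clean up the DNA and transcribe as usual. The origin elsewhere on the molecule has no effect on the run-off product.
4. Treat with DNase and purify, so that template does not appear in the marker lane.
5. Confirm one 1,100-nucleotide band on a denaturing gel, which prevents folding from distorting the apparent size.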